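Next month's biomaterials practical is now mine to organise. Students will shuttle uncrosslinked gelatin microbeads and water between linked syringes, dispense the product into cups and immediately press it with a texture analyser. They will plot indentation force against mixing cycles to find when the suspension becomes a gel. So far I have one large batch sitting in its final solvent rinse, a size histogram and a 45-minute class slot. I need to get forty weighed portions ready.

Ordinarily I would leave the lot under high vacuum and weigh it out the next day, but that makes gelatin beads slow to wet even with the heater off. Shear joins hydrated beads, so the students would probably spend their early strokes waiting for water to soak in. Their curves would show late gelation. Using a probe instead of a rheometer does not help, because the delay happens inside the syringes.

First, I will spread the beads thinly on trays with good ventilation and give them 24 hours at 25 °C, about 25% relative humidity and ordinary atmospheric pressure. After repeat weighings agree, I will seal 400 mg portions with no vacuum finish.

Second, since weight says nothing about wetting speed, I will time a 20 µL drop of water on a spare portion. It should be gone in about a second.

Third, I will rehearse with one portion and 1.6 mL of water at 25 °C, doing 100 cycles at one per second and testing at once. Fresh portions will cover the other counts. I have no reference force for our probe, so I will cross-check storage modulus on parallel plates at 25 °C, 1 Hz and 0.5% strain. Everyone must use the same bead size and purge the air, since either can shift stiffness severalfold or more.

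Fourth, if the drop lingers or the gel is soft, I will run triplicates with and without 60 minutes in water before identical mixing. A firmer gel after soaking implicates hydration. I would then add the water an hour before class, as I would for any vacuum-dried stock. Fully hydrated beads stiffen much the same after either drying route.

The support for this is narrow, covering one porcine type A gelatin, and may not apply to crosslinked beads. If the prep room is humid or I store portions over desiccant, I will redo the drop and soak checks that week.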